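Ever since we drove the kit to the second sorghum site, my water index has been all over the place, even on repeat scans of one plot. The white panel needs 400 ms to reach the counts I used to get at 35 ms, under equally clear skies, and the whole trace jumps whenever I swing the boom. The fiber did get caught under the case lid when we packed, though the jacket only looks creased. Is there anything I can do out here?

The fiber is almost certainly broken under that crease, and replacing it is the real fix. You're getting about 9% of the light you had, and the broken ends shift as the boom swings, so your white reference no longer applies by the time you scan.

To confirm it, clamp the tip over the panel and watch live counts while gently moving the crease, then each connector. Jumps at the crease mean a break. Jumps at a connector suggest it loosened on the drive, so clean the end with a lint-free wipe and isopropanol and reseat it finger tight. If the cable detaches, shine a flashlight into one end and look for dim, flickering or missing spots at the other.

If you have or can borrow a spare, match the connector, core diameter and wavelength range, preferably in low-OH fiber for work at 970 nm. Then reset the integration time and take new dark and white references. Otherwise, order two by courier today. Don't try gluing or splicing it. A built-in cable needs the manufacturer, so ask for a loaner. Different mirrors or gratings can offset a 970 nm index despite white referencing, so before comparing loaner values with your first site's, scan the same plots simultaneously with it and your repaired unit and correct any offset.

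Meanwhile, you may get by with splinting the crease and taping the whole cable down, with the spectrometer on the same rigid support so nothing flexes. Take a fresh dark and white reference at every plot, bringing the panel under the stationary tip, and check the panel again afterward. Keep scans only when the two panel readings agree within about 2% and their 970 to 900 nm ratio within about 0.5%. Try ten repeats on one plot first. If the scatter approaches the differences you're after, spend the trip on canopy temperature or leaf relative water content instead.

Plan to repeat everything scanned since the drive, because an error that changes with each movement can't be corrected afterward. When you pack up, coil the fiber loosely and tie it down well clear of the lid.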